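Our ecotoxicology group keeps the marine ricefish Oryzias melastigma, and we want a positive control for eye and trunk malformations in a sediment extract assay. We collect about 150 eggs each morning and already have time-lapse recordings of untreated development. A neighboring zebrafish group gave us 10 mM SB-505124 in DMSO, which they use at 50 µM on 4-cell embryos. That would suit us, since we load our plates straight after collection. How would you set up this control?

Settle when to add the drug before you commit to that loading routine. In Japanese medaka, a relative of your fish, exposure before the blastula stage makes embryos disintegrate, although zebrafish tolerate it. Just 7.5 µM added to medaka blastulae gives intact embryos with lost somites, severe central nervous system defects and often cyclopia. That guidance comes from a single strain and may not hold for your species, so test timing and dose together. A dilution series started entirely during cleavage could miss the usable window.

1. Tease the eggs apart with forceps, keeping the chorions on. Distribute them into 24-well plates in your usual drug-free medium at your usual temperature.
2. Assign siblings to cleavage, early blastula and late blastula starts. At each start, try 3.75, 7.5 and 15 µM, plus a solvent control.
3. Calculate stock volume as final volume times final concentration divided by stock concentration. For 10 mL, those doses need 3.75, 7.5 and 15 µL of your stock. Equalize DMSO across all groups.
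4. Apply each solution when the embryos look the right stage, setting aside any that lag. Japanese medaka become blastulae around 6–8 hours at 28 °C, but your fish may differ. Do not delay until gastrulation, when Nodal will already have acted.
5. Keep the drug present and image every 5 minutes through late segmentation, using your untreated recordings to choose the end time. Yolk, oil droplets and filaments can conceal earlier defects.
6. Record the fraction that disintegrates, and separately score the eyes, brain and somites of intact embryos.
7. Select the start that preserves survival and the lowest concentration giving consistent malformations. Confirm it on another morning's eggs.

If the blastula start wins, load your positive control wells in the morning with everything else and return later to dose them.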